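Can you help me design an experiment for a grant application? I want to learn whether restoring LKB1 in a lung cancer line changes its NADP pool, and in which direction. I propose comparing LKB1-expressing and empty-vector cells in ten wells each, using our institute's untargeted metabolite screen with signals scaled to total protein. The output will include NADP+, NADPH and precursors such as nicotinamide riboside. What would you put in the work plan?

Budget for a second, targeted experiment. Even with ten wells and a matched control, an untargeted screen can give the wrong NADP direction. The evidence is limited to one cultured cancer cell case of unknown cause, so check it for LKB1 directly. Precursors may offer a warning, but they cannot settle the matter.

Seed new cultures, as remeasuring leftovers would preserve any preparation artifact. Five per group is workable. Stop metabolism rapidly without trypsinizing, using acidified solvent with internal standard on dry ice. Raise the pH to 8 promptly, since NADPH is unstable in acid, and finish the extraction cold. Quantify NADP+ and NADPH individually by LC-MS against standard curves. Collect cell counts for both experiments, and compare them per cell instead of per protein.

If the two conflict, trace [1,2-13C]glucose for evidence on pentose phosphate NADPH production, remembering that this is not pool size. Spikes of each form in both groups will test extraction recovery. Commit to reporting the shared direction, or else the targeted one with the discrepancy, and to claiming neither if unequal recovery could explain a conflicting targeted result.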